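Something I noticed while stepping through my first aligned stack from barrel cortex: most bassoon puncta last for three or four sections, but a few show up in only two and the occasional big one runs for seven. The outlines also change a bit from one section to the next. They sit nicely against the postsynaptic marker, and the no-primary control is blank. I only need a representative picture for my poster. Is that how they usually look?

Yes, that's how they usually look. Assuming sections of about 70 nm, three or four span 210 to 280 nm, which is right for an active zone. Two sections would be a small synapse or one lying nearly flat in the cutting plane, and seven, about half a micron, is reasonable for a large one. Outlines change because each section cuts a different part of the structure and exposes different epitopes. With good postsynaptic apposition and a blank control, you can go ahead and make the figure.

Choose a patch of neuropil about 10 to 20 µm across, free of folds and dirt, and show a single section or a maximum projection of three to five. Projecting many more crowds the picture and makes unrelated puncta appear to touch. Magenta and green work well for the two markers, including for most colorblind viewers.

A nice addition is a strip showing one typical synapse through five or six consecutive sections, each cropped to about 1.5 µm, with the same linear contrast settings throughout. Enlarge those crops with nearest neighbor scaling so they print crisply, add scale bars, and give the section thickness and number of projected sections in the caption.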